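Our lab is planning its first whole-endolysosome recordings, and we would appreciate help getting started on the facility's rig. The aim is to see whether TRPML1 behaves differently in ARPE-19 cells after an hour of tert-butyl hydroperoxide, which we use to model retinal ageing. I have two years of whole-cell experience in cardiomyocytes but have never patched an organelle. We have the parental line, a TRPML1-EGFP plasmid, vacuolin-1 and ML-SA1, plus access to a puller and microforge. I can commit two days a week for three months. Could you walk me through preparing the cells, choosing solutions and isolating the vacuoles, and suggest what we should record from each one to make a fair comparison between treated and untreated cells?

Start with manual dissection of enlarged, EGFP-positive vacuoles. Allow a month to learn on untreated cells and two for the comparison, expecting only a few good recordings daily. If ARPE-19 proves stubborn, practise on COS-1 or HEK293.

Transfect about 48 hours ahead, replate sparsely on poly-L-lysine coverslips and add 1 µM vacuolin-1 overnight, aiming for vacuoles of 3 to 5 µm. Apply peroxide after enlargement. Pilot 50 to 300 µM for an hour in a fixed medium, choosing a dose that leaves cells attached and vacuoles intact.

For the cytosolic bath, use (in mM) 140 K-gluconate, 4 NaCl, 2 MgCl2, 1 EGTA, 0.39 CaCl2 and 20 HEPES, pH 7.2. For the luminal pipette, use 145 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose, 10 HEPES and 10 MES, pH 4.6. Match osmolarities and correct the junction potential.

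Slice the cell beside a peripheral vacuole with one pipette and nudge it out. Seal with a fresh, fire-polished pipette of about 8 to 12 MΩ, using minimal suction. Polishing matters most, so note the settings that work. Break in with brief voltage pulses, starting at a few hundred millivolts, and expect only about 1 pF. Hold at 0 mV and ramp from -100 to +100 mV over 400 ms every few seconds. Invert voltage and current relative to whole-cell convention, so inward means cations leaving the lumen.

From each vacuole, record capacitance, access and seal resistance, basal current, then 1, 3 and 20 µM ML-SA1. Oxidants can persistently activate TRPML1, so look for larger basal currents in transfected cells and larger ML-SA1 responses in parental cells, though ARPE-19 may differ. Avoid subtracting basal current as leak, which could erase the effect. Buy ML-SI3 and finish with it, since leak can mimic activation, although TRPML1 rectifies inwardly. Use 50 µM in both groups, as oxidant-activated channels may resist lower doses. Compare pA/pF at -100 mV and basal and low-dose currents as fractions of the top response, which helps offset expression differences.

Interleave blinded groups, aiming for 10 to 15 vacuoles each across at least three transfections, with some parental controls. Record within 30 minutes of washout, because oxidation may reverse. If basal current rises, check that 5 mM N-acetylcysteine during treatment prevents it. If nothing differs, try peroxide directly on isolated vacuoles.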